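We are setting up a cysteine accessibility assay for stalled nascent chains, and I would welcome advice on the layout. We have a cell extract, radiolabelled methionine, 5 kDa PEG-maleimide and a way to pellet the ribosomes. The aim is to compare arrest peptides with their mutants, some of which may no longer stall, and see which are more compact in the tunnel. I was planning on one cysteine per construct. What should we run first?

Start by finding out how strongly each construct labels when its cysteine is outside the ribosome. For extract-translated SecM, that ceiling varies enough that an extended chain can label half as much as a compact one and be mistaken for the tighter chain. For other peptides, measure the ceilings and calibrate the distances below with compact and extended standards.

If any mutant cannot stall, use messages truncated at the arrest site, lacking a stop codon, throughout. Test cysteines 45 and 40 residues from the P-site together in triplicate, beside a cysteine-free sample, and move outward until labelling stops increasing. Incubate the resuspended complexes on ice in 1 mM reagent for two hours, stop with 100 mM DTT for ten minutes, and quantify the proportion shifted.

If everything sits near background, fix the labelling. If the ceilings agree well above background, lower labelling near the tunnel exit means greater compaction.

If they differ beyond replicate scatter, add 35, 30, 25 and 20. My preference for scanning rests on reasoning, without a formal comparison behind it. Locate each sustained fall from the construct's own ceiling, and score falls further from the P-site as more compact.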